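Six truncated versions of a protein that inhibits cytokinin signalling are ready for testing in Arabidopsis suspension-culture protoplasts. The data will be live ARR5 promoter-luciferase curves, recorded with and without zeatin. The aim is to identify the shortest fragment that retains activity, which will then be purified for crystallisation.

Most people would express fragments and reporter overnight, then compare brightness. But light equals basal output plus a hormone response, S, and fragments are judged by how much S they remove. Basal luciferase accumulates overnight and hides S, so begin recording around hour six and treat at seven. S also depends on apparently scarce B-type regulators, so co-express ARR2. Otherwise, active and inactive fragments look alike. Subtracting ten-hour curve areas gives S = AUC(zeatin) − AUC(mock). Choose the shortest fragment whose inhibition, 1 − S(ARR2 plus fragment)/S(ARR2), matches the full protein's. Verify this timing in your own culture.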